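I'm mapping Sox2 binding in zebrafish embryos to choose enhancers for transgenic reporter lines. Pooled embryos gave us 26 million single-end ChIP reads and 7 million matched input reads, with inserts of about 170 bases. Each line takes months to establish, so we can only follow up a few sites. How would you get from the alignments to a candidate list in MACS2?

Run it with and without the input, holding `--nomodel --extsize 170 -q 0.05` and everything else constant. A shallow input can understate the local background and create weak calls, sometimes multiplying the list severalfold. How often this happens is unknown, so look at the peaks found only with input as their own group. Do they rise above neighboring ChIP coverage, and carry Sox motifs more often than matched random regions? If so, keep the input. If not, choose enhancers from the no-control list, excluding sites where input reads also pile up.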